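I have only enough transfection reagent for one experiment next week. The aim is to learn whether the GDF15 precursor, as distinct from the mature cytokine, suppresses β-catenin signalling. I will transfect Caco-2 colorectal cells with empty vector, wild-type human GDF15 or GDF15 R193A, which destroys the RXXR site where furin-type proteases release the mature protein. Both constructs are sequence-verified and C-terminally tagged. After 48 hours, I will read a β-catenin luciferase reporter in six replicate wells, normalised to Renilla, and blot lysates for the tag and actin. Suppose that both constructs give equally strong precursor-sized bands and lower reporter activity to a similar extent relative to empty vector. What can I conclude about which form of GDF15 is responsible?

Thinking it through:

Wild-type GDF15 is made as a precursor before it is cleaved, so both constructs supply precursor, and similar suppression would fit an active precursor. Excluding the mature cytokine, however, requires the mutant cultures to contain much less of it. The lysate blot cannot establish that, because mature GDF15 is secreted and leaves with the medium. Equally strong precursor bands could accompany very different amounts of cytokine, or very similar amounts.

Sequence verification confirms the substitution, but it does not confirm resistance to cleavage in Caco-2 cells. R193A should greatly reduce furin processing, yet neighbouring basic residues remain, and other proteases could cut the exposed linker. Over 48 hours, even inefficient cleavage of an overexpressed protein might release enough cytokine to saturate a response. The two constructs would then look alike despite the mature form being responsible. The C-terminal tag stays with the mature domain, so this risk is easy to check.

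Endogenous GDF15 is less troubling, since it is also present in the empty-vector wells and cannot by itself explain the drop. Unequal transfection is largely handled by Renilla and the blot. Empty-vector cells, though, are spared the work of folding large amounts of a disulphide-bonded secretory protein. Both constructs impose that burden, and the resulting endoplasmic reticulum stress could lower β-catenin signalling or hinder Wnt receptor delivery. Renilla would not correct a pathway-selective effect, and six wells would only measure it more precisely.

As designed, the result would show that both constructs lower reporter activity, and I am confident that it would not identify the responsible form. Keep the medium from the same wells and blot it, concentrated, for the tag under reducing conditions, alongside dilutions of wild-type medium. Also divide the reagent to include an unrelated secreted protein, using four wells per group if necessary. If the mutant releases no detectable mature protein and the unrelated protein leaves the reporter unchanged, the precursor becomes the best-supported explanation.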